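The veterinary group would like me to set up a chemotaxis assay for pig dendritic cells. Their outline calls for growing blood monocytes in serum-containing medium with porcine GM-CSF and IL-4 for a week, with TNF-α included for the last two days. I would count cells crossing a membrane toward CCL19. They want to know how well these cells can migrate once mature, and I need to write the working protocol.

What catches my eye is the two-day overlap between IL-4 and TNF-α. In human monocyte-derived cells, that overlap removes half or more of surface CCR7 and up to nearly half of migration toward CCL19, probably because of the receptor loss. I cannot assume the same numbers for pigs, but following the outline could make capable cells look sluggish.

I will keep IL-4 for the five days of differentiation, then wash the cells thoroughly and mature them for 48 hours without it. The fresh medium will be RPMI with 10% fetal calf serum, their usual porcine GM-CSF, and porcine TNF-α starting at the human dose of 20 ng/mL.

Because the species is different, I will split washed cells from the first two or three animals and return IL-4 to one portion. Both portions get five hours on 8 µm inserts over 500 ng/mL CCL19, and I will subtract each portion's own migration toward plain medium. If IL-4 consistently improves specific migration, I will restore it. If it lowers migration or makes no difference, it stays out.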